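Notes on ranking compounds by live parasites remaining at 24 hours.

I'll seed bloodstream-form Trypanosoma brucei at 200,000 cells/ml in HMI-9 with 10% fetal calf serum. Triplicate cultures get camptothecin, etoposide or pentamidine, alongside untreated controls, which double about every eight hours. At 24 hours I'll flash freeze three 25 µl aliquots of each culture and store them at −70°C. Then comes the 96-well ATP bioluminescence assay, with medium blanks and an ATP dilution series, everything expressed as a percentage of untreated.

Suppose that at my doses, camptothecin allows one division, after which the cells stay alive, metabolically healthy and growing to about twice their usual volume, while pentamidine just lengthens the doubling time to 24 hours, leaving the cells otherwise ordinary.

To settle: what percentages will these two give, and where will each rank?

Your controls will double three times, reaching 1.6 million cells/ml. Camptothecin and pentamidine each allow one doubling, giving 400,000 cells/ml, so both leave 25% of the control's live count.

ATP assays, however, were established as a substitute for counting in populations of fairly uniform cells, and they rely on ATP per cell staying constant. Your pentamidine cells meet that condition. Your camptothecin cells don't: healthy cells maintain roughly the same ATP concentration, so twice the volume holds about twice the ATP. That error is as large as a whole division, and neither blanks nor ATP standards will reveal it. ATP loss during freezing and thawing matters less, since similar proportional losses cancel when you normalise, provided you thaw consistently into lysis reagent.

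Expect about 50% of untreated for camptothecin and 25% for pentamidine. Pentamidine will rank as more effective, with camptothecin appearing to leave twice as many parasites, although they actually tie. To rank by live parasites, count motile cells in a haemocytometer before freezing, or use flow cytometry with a viability dye and counting beads. Do that for etoposide too, since it may also enlarge cells, and report ATP as a measure of viable biomass.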